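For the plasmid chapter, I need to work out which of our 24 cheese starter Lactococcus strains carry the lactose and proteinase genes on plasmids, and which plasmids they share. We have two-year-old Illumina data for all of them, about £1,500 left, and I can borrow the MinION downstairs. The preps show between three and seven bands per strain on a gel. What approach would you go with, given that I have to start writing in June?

I'd sequence all 24 on the MinION, because Illumina alone can't resolve these repeat-rich plasmids. One flow cell and a rapid barcoding kit should roughly fit your budget, but get a quote now.

1. Grow from the original stocks in lactose M17, with minimal subculturing to limit plasmid loss.
2. Extract total DNA using lysozyme, without size selection.
3. Use rapid barcoding, which recovers small plasmids better than ligation, aiming for 50 times coverage.
4. Assemble with Hybracter, including your Illumina reads.
5. Locate the lac operon, prtP and prtM by BLAST, then group shared plasmids with MOB-suite and confirm by alignment.

Allow about six weeks. Don't expect band counts to match, since one plasmid can give several. If time tightens, outsource representatives chosen by gel profile.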